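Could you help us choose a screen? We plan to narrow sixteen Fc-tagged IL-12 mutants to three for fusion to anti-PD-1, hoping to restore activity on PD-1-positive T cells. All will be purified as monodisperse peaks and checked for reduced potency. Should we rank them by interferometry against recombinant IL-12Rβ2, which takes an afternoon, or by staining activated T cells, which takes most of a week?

Aggregation would be most people's worry, but your monodisperse preparations answer that. I'm more interested in the sensor carrying only half a receptor. Interactions often look feebler once supporting parts are removed. Trimming the sugar tips from one antitrypsin variant, for instance, erases the help that an inner sugar gives to protease binding, probably because it acts through those tips.

Your sensor lacks IL-12Rβ1. A p35 mutant can look nearly dead there while still attaching to cells, probably through p40. Anti-PD-1 then adds almost nothing, so you could waste all three places.

Take the week, because the mutants worth targeting are those that have lost binding to whole cells. Before adding anti-PD-1, titrate them beside wild type from 10 pM to 1 µM, detect the Fc, and subtract staining of receptor-negative cells. Keep poor binders that still signal at high concentrations, looking first among p40 mutants.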